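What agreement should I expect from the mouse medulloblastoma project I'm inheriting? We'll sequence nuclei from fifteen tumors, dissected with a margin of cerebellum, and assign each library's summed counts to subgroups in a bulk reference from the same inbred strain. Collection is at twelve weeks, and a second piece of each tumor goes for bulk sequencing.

Genetic background would be most people's first concern, but the strains match.

My forecast really depends on whether the things I count represent the material they came from. Constituents that are numerous and easily recovered can take a larger share of a tally than they had of the original signal. Cerebellum is packed with small granule neurons, so a thin margin could supply many nuclei and nudge a tumor toward references containing normal brain. I'd misread that as a more neuronal subgroup.

I expect broad agreement, then, with possible misses among the least pure samples. That's only a suspicion borrowed from paraganglioma, where composition is the probable cause and labs' findings vary.

I'll make the primary sums from neoplastic nuclei only, though the reference is unsorted tissue. Inferred copy number will back up the markers, since tumor cells can resemble the granule lineage. Then I'll score these and the all-nuclei sums against the fifteen bulk partners. If removing normal nuclei repairs mismatches without creating others, I'll keep the neoplastic-only calls.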